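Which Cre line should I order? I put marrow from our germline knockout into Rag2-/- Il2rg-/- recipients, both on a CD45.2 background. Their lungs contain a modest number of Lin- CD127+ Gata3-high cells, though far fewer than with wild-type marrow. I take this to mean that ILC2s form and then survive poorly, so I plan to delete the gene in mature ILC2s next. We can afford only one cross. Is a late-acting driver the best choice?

Hold the order until you know that the knockout made those cells. Your recipient strain can carry a small lung population of its own that is Lin- CD127+ and partly Gata3-high, and it would be CD45.2 just like your graft. If that is what you saw, development could be blocked early, and a late driver might miss the relevant stage after months of breeding.

Stain three groups together, all conditioned alike: hosts given no marrow, wild-type recipients and knockout recipients. The first group tells you whether your colony has this background, which is worth checking because the evidence is thin and other labs' experience varies.

The host cells are negative for ST2 and CD25, so demand both after gating Gata3-high RORγt- cells. You want almost nothing there without marrow and an obvious population with wild-type marrow. Compare cells per lung, and confirm engraftment through B or T cells.

Double-positive knockout cells well above background would make your survival idea worth testing. If you find only marker-negative cells, they could be host cells, arrested donor cells or donor cells with altered markers. Sort and genotype them before choosing.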